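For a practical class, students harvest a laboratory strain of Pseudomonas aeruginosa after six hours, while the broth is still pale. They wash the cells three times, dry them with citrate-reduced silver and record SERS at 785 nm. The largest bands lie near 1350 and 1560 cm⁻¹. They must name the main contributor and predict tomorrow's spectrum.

**What would most people try first?** They would assign purines, assuming washing removed the pigment. However, drying apparently releases cell contents, so pyocyanin can still dominate.

**Will tomorrow's greener culture give stronger pigment bands?** Not necessarily. Pyocyanin can dominate late exponential spectra yet be insignificant at 3 and 24 hours.

**How should the students check?** Evidence is limited and strains vary, so they should measure all three ages at equal density against pyocyanin and nucleobase standards. Bands absent from the final wash and from undried cell–colloid supernatant support release during drying.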